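How much does a label guarantee? Two lots of amylase with the same stated activity can leave very different amounts of starch undigested in one wholemeal flour. Something in the flour possibly hinders certain lots, but the result is read as a property of the wheat.

Likewise, powders sold as fucoidan, a seaweed polysaccharide, may contain plenty of it or none detectable. Even the latter can give a plausible molecular weight, so other substances get described under its name. In both cases, the measurement follows something that the label omits.

**Exercise**

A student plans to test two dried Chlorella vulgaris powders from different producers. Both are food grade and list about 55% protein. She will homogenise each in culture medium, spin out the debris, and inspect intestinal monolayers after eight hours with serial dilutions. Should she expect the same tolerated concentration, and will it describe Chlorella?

**Solution**

Matching descriptions are being trusted across producers, although unlisted differences can dominate an assay. The species name is as incomplete as the enzyme's activity rating, and the powder, like the fucoidan, includes other substances, here dried cultivation residues. Her limits could differ widely, and both could overstate the alga's toxicity. Confirming identity would not help, since both powders may be authentic.

Much of this toxicity can be washable, with salts the unconfirmed suspect. She should gently suspend each powder at 10% w/v in isotonic medium, pellet it, repeat, and restore the volume before homogenising. Titrated beside unwashed extracts, the washed ones should be tolerated better, by a factor that she must measure for each powder.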